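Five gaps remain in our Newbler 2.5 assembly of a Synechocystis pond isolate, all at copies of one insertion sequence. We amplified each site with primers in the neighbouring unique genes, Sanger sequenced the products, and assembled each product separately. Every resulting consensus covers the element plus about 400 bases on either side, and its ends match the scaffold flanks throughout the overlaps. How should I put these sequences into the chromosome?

A repeat contig assembled from reads of several loci can end in sequence belonging to only one of them. When such a contig is used as a bridge elsewhere, its tip disagrees with the flank and has to be trimmed. Your bridges, however, were amplified and assembled one site at a time. Each consensus represents a single locus, so its ends belong where you are putting it, and a standard overlap merge is right.

Orient each consensus against its own pair of flanks and require agreement across the full overlaps, as you already observe. Replace the Ns with the intervening sequence, including the shared bases only once. Use each product solely at the site it came from, and preserve any well-supported differences between the five copies.

Check that the distance between the primer sites in the finished sequence agrees with the band on your gel. Finally, remap the genomic reads and confirm that they cross all ten junctions. Should an individual base be disputed, consult the chromatograms.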